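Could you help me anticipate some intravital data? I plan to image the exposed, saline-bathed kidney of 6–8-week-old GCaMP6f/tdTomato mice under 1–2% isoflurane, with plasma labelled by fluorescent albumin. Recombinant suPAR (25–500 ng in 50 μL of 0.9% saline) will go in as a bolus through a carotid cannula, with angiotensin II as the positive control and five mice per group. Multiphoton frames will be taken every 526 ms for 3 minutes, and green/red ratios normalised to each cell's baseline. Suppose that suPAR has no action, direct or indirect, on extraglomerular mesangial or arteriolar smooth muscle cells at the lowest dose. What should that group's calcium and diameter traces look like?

If suPAR is inactive, these mice are effectively receiving saline, so the question is whether the bolus itself could trigger calcium signals through stretch or flow. Fifty microlitres is roughly 3% of a young mouse's blood volume and a fraction of a second's cardiac output. It mixes into the aortic stream, and only part reaches the imaged kidney. Given over a few seconds, it should cause at most a small, brief pressure change, comparable to those the kidney routinely buffers. That is too little to resemble an agonist response. You may see the albumin signal dip as it passes, and the tdTomato ratio will cancel much of any slight movement.

Expect essentially flat traces in that group. Normalised green/red ratios should stay near 1 in both cell types, and arteriolar diameters should stay near baseline throughout the 3 minutes. Individual cells and vessels will show noise and spontaneous oscillations, which should largely average out across five mice. Angiotensin II, by contrast, should give a clear calcium rise and constriction.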